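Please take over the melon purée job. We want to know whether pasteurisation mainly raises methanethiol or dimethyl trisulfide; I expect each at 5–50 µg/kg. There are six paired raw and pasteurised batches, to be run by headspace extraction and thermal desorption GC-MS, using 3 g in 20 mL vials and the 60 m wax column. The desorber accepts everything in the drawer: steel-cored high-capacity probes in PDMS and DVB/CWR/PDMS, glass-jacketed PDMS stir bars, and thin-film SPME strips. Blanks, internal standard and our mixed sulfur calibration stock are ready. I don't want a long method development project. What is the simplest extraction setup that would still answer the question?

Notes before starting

At the bottom of the expected range, 3 g of purée holds 15 ng of each compound. Dimethyl trisulfide will extract well into anything in the drawer, whereas methanethiol is a gas with little affinity for PDMS. That tempts me towards the DVB/CWR/PDMS probe, but I need the thiol to reach the detector unchanged.

Methanethiol oxidises readily on hot metal and active carbon, giving dimethyl disulfide and potentially some trisulfide. A steel core goes into the desorber with the sample, so either probe could turn one candidate answer into the other, though results differ between labs on whether such probes really do this. If pasteurisation raised only the thiol, I might see trisulfide rise in all six pairs. Blanks would stay clean, and the mixed stock would obscure the conversion because it already contains both. The strips are usually built on carbon mesh, so they offer no assured escape. The stir bars keep their metal sealed in glass.

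Can I afford their weaker uptake? Capturing even one percent would deliver about 150 pg, which is plausible for selected ion monitoring with cold trapping and prompt transfer. Methanethiol will elute early on wax, but 60 m and ions 47 and 48 should be adequate, so the column stays. Warm incubation could cook the raw samples and shrink the difference, but compounds this volatile need very little heat.

I'll use the glass-jacketed PDMS stir bars, suspended in the headspace in glass inserts, for 30 minutes at 30 °C. Each will be desorbed immediately at about 200 °C, with pairs run back to back and calibration in purée. My one precaution is to run purée spiked with methanethiol alone, at 5 and 50 µg/kg, beside unspiked purée first. The low spike will show whether I can see it, and the high one whether I am making disulfide or trisulfide. I'm fairly confident this setup minimises the conversion risk, though less sure of its sensitivity. If both spikes behave, the six pairs go straight on.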